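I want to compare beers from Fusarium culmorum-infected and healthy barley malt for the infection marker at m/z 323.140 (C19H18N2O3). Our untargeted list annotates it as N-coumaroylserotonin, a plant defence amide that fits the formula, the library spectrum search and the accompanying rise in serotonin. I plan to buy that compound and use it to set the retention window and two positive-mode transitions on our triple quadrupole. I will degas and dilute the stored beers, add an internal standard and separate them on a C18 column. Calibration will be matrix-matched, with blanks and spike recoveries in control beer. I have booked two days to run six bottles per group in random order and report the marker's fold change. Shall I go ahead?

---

Protonated C19H18N2O3 has a calculated m/z of 323.139, about 3 ppm from the listed value, so the formula is reasonable. Instrument time is ample, since twelve beers plus standards and controls might need 50 injections of 15 minutes, or about 13 hours. Ion suppression should be adequately handled by dilution, the internal standard and matrix-matched calibration. With 15% variation between bottles, six per group would give a standard error near 9% on the ratio, easily resolving a twofold change, although bottles from one brew describe only that brew.

The identity is less secure. Mass accuracy cannot distinguish isomers, and moving one oxygen from the coumaroyl ring to the indole half gives a cinnamoyl amide of an oxidised tryptamine with exactly the same formula. Infected cereals make both coumaroyl and cinnamoyl amides. A library search ranks only the compounds it contains, and the rise in serotonin shows activation of tryptophan metabolism, which could feed either kind of product.

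That ambiguity matters because the purchased compound would define what the instrument sees. N-coumaroylserotonin gives a strong acyl fragment at m/z 147, whereas a cinnamoyl amide gives 131. The 16-unit gap is over twenty times a typical quadrupole window, and an isomer could also elute outside the retention window. Calibration and spike recoveries would still pass, because they test only the purchased compound. The run could then report nothing, or a convincing fold change for genuine N-coumaroylserotonin that is a different peak from the marker.

Buy the standard, but confirm the match before using the booked days. The annotation may well be right, yet the risk of an isomer is substantial and takes only a few injections to check. On the original untargeted method, run the standard, infected beer and a mixture of the two, requiring coelution with the marker and matching fragment spectra. If they agree, proceed as planned. Otherwise, take the window and transitions from the beer peak and report it as unidentified.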